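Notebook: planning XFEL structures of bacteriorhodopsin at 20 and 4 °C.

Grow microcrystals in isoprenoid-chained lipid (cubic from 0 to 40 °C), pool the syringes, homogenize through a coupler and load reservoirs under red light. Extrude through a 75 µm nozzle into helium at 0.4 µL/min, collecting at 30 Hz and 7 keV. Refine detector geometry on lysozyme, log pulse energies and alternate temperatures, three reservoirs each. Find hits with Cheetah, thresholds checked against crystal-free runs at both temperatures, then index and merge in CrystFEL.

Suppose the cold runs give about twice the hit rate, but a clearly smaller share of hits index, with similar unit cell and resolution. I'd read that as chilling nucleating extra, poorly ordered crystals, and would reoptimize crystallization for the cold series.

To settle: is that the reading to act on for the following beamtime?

A hit only means that a frame contains enough peaks, so the question is what produces the extra ones. Lipid freezing would be the obvious suspect with monoolein, but your lipid stays cubic at 4 °C, and your crystal-free runs should expose false hits from it. Those runs also argue against ice or salt, provided they contained the same precipitant. Pooling, alternating temperatures and logging pulse energies make batch differences and beam drift unlikely.

Repeated exposure of damaged crystals is another possibility. Your flow gives roughly 1.5 mm per second, or 50 µm between pulses, which should be adequate for a microfocused beam unless the colder stream stalls.

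Neither point establishes that new, poorly ordered crystals have formed. Chilling could cause nucleation, but growth has probably consumed much of the available protein. A stiffer stream might instead stay in the beam more reliably or swell, adding weak hits or overlapping patterns. As a rough Poisson estimate, raising the hit rate from 30 to 60 percent through more crystals in the beam raises multiple hits from 17 to 39 percent of hits. At hit rates of a few percent, that explanation fails. Similar cell and resolution cannot separate these possibilities, because both describe only the patterns that indexed. Also, unless the indexing share more than halves, you are collecting at least as many usable patterns per pulse in the cold.

I would not reoptimize on these numbers alone, since you risk losing the matched crystals that make the temperatures comparable. Keep the shared preparation and add one check: examine the unindexed frames at both temperatures, including a pass with multiple-lattice indexing. Recoverable lattices would suggest crowding, whereas an excess of smeared, low-resolution protein patterns that grows with time spent cold would support your reading. I am fairly confident that the rates alone cannot justify new crystallization conditions, but much less sure of the actual cause.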